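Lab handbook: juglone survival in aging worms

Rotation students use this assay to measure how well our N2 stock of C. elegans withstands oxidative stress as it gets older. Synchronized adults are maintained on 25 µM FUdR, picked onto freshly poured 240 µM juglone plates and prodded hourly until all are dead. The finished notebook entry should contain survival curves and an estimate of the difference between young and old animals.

1. Challenge days 1, 3, 5, 8 and 12 together. Resistance can crest around day 3, with day 1 below even day 12, making day 1 alone a misleading control.
2. Subtract each older group's median survival from the best age's median, because decline starts there.
3. Repeat with paraquat and heat to see whether the ranking generalizes. Early gains may be real protection, and greater juglone uptake on day 1 remains untested.
4. Confirm the peak in fresh cohorts at your dose, because not every lab sees an early rise.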